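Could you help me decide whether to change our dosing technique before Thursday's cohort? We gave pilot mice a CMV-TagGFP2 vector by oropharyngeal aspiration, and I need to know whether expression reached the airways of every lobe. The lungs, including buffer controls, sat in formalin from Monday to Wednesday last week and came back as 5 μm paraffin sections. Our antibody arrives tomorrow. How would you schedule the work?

The usual first move would be retrieval and a two-day antibody stain, but you may get your answer today. Plentiful TagGFP2 can still fluoresce after embedding, and hot retrieval risks extinguishing it.

Take slides covering each lobe, plus a buffer control, and save their neighbors. Just melt the wax at around 60°C. Give them 3 minutes each in xylene, fresh xylene, 95% ethanol, 75% ethanol and distilled water, then mount in aqueous antifade with DAPI.

Find the airways by their nuclei and photograph promptly through widefield FITC filters, keeping one exposure just under saturation. Trust cell-shaped signal clearly above the control, and discount anything that also shines red.

Tomorrow, start staining the neighbors of any blank or faint sections. Include one from tissue you know expresses the reporter and compare it with its direct image, since labs get mixed results and high expression doesn't guarantee survival.

Convincing airway signal in every lobe supports keeping your technique. Don't change it over a dark lobe until the antibody agrees.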